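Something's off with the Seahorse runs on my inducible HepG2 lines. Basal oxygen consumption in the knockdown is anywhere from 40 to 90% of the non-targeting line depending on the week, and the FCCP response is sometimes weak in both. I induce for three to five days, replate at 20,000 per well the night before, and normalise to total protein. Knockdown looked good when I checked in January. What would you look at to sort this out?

My first suspect is variable knockdown. Three versus five days can make a big difference to a long-lived mitochondrial protein, and the line may have partly silenced since January. Fix induction at five days, refresh dox every 48 hours, keep it in after replating, and treat the non-targeting line identically. Blot leftover cells from every seeding. If knockdown has faded, thaw an early vial and reselect.

Next is seeding. HepG2 cells clump, pile up and lift during washes, and protein normalisation won't fully correct that. Your 20,000 is reasonable for a 96-well plate, but strain the suspension, use collagen-coated wells, and rest the plate for an hour at room temperature before incubating. Start from flasks at similar confluence and image the wells before and after the run. Hoechst counts are useful here, since collagen adds to the protein reading.

Weak FCCP responses in both lines point to a shared assay problem, most likely the dose or stock. Titrate fresh FCCP from 0.25 to 2 µM after oligomycin, since too much also suppresses respiration, and freeze single-use aliquots. Use fresh assay medium at pH 7.4 with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine. Dox itself can lower respiration at around 1 µg/mL, so use the lowest effective dose.

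The quickest check is to sort your existing runs by induction length and look at each line's raw OCR. If the 40% runs were the five-day ones, timing is probably the answer, whereas a wandering control points to plating or culture condition. Then run one plate with both lines uninduced and induced for three or five days, including the FCCP titration and a matching blot.

If FCCP is still weak, try it without oligomycin, which can depress the apparent maximum. If knockdown stays uneven after a fresh thaw, sort for the reporter if you have one, or rederive the pool.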